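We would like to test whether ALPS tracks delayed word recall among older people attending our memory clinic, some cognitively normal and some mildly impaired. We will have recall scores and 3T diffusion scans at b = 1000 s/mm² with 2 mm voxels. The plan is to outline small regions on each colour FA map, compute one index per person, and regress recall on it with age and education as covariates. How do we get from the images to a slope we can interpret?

Start with what enters the index. With x running left–right,

ALPS = (Dxx,proj + Dxx,assoc) / (Dyy,proj + Dzz,assoc).

Any diffusion along x contributes to the numerator. Imagine that a fraction f of both regions consists of left–right fibres, and that all fibres share a radial diffusivity R. The crossing fibres have axial diffusivity rR. Each numerator term becomes (1 − f) × true ALPS × R + f × rR, while each denominator term remains R. Dividing gives

measured ALPS = true ALPS + f × (r − true ALPS).

Halve f if just one region is affected. Whenever r exceeds true ALPS, crossings raise the index, and a minority of them can leave the hue unchanged. If f varied with recall, it could contribute to your slope.

Extra diffusion along x also separates the two smaller eigenvalues, which suggests screening on their ratio, λ2/λ3. In healthy older adults, avoiding ratios above 1.8 lowers ALPS by roughly 0.1 while FA stays similar. Real perivascular diffusion could raise that ratio too, so crossings remain only a candidate explanation. The drop is reason enough to check your clinic's scans.

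Fit the tensors, then make a second colour FA map with voxels above 1.8 blacked out. Blind to scores and diagnoses, set 2 × 2 voxel regions in each hemisphere's blue projection and green association fibres, at the height of the lateral ventricle body. Use both maps, avoiding black on the second.

Count the black voxels in the ordinary regions for the normal and impaired groups. With almost none, run your planned regression. Otherwise, report a slope for each index and apply a multi-fibre model to a few scans, ideally with higher b. Base your conclusion on the masked slope if left–right fibres concentrate in the black voxels. If that is not found or cannot be examined, keep the ordinary slope primary and show the masked slope as a sensitivity analysis.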